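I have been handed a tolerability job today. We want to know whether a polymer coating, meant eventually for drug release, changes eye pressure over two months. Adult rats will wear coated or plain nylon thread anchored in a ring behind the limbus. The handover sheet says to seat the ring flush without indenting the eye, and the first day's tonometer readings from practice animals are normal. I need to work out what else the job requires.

A flush ring can itself raise rat eye pressure within three to five weeks, which could mask or mimic a coating effect. Neither early readings nor forceps clearance will warn me. I will tie both groups very loosely, confirming visible gaps above the conjunctiva after the last throw. Since no safe gap is established, I will copy photographed pilot rings that stay normal for at least five weeks. I will then measure everyone weekly, having specified that plain-thread eyes need at least 80% of readings below 20 mmHg.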